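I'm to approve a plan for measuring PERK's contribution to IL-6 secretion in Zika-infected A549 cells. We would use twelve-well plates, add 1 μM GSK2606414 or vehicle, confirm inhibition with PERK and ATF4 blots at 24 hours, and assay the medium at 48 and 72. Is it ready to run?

Everything the drug removes will be credited to one target. That fails whenever a blocker also disturbs a connected process feeding the same readout. In dendrites, blockers of one calcium channel type also shrink the voltage spike that opens other types, probably exaggerating their target's share.

PERK's neighbour is the stress sensor IRE1α. If it promotes IL-6 secretion too, weakening it would inflate our estimate.

In these infected cells the drug does partly lower IRE1α phosphorylation, for unknown reasons, at 48 and 72 hours but not 24. Titration doesn't separate the effects. I'll add phosphorylated and total IRE1α beside PERK at all three times, since ATF4 and spliced XBP1 fade while the sensors remain phosphorylated. Wherever both sensors drop, I'll ask for PERK depletion before crediting PERK.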